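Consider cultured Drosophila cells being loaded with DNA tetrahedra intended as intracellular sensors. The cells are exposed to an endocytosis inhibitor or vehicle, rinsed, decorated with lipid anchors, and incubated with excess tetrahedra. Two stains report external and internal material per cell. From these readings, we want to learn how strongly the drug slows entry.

Tetrahedra first attach and then enter. The medium replenishes them, so external and internal amounts have no fixed sum.

Let B be the surface amount. Approximate the internal amount as U = e × f(B), where f describes normal uptake at that surface level and e is relative entry efficiency, equal to one in vehicle.

Each background-subtracted reading equals an amount multiplied by a dye-specific factor. Dividing by vehicle cancels that factor:

S = B(drug) / B(vehicle)

I = e × f(B(drug)) / f(B(vehicle))

Taking I as e thus assumes unchanged binding. Pretreatment can lower B despite synthetic anchoring, so expect S and I both below one, with I overstating the block.

If f were proportional to B, e would equal I/S. Uptake generally grows more slowly than binding, so measure f by titrating tetrahedra in vehicle cells. Then estimate e by dividing the treated internal signal by the curve's value at the treated surface signal. Values well below one indicate impaired entry.

Evidence for binding loss comes only from endothelial cells and spheres, so test fly cells with a 4 °C binding assay.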